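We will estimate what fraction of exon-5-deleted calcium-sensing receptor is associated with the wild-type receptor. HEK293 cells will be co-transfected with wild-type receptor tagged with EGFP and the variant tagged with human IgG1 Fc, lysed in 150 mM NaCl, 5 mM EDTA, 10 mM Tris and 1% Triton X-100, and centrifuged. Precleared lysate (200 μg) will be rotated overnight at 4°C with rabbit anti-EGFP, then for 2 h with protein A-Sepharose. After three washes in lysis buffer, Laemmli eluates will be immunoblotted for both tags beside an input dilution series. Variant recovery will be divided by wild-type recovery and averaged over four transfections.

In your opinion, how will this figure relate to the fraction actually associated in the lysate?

If I imagine this giving a wrong answer despite clean blots, linear input dilutions and four agreeing transfections, I have to ask whether the variant could reach the beads without the wild-type receptor. It could, because its tag is human IgG1 Fc, which binds protein A tightly. The receptor is a dimer, which favors a properly paired Fc, and neither Triton nor EDTA prevents that binding. Two hours with beads normally in excess should capture much of the free variant, and the washes won't remove it. The input series cannot reveal how a protein was captured.

Could preclearing rescue this? Plain Sepharose would leave the free variant in place. Protein A beads would remove both free and associated variant, distorting the population I want to measure, and any remainder could still bind directly.

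I therefore expect the figure to overestimate association, probably substantially. It could approach or exceed one with no association at all, since direct Fc capture may outperform the antibody-mediated capture of wild type. I would confirm this with variant-only lysate and a no-antibody pull-down, then replace Fc with FLAG or HA, or use covalently coupled anti-GFP nanobody beads with no protein A or G at any step.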